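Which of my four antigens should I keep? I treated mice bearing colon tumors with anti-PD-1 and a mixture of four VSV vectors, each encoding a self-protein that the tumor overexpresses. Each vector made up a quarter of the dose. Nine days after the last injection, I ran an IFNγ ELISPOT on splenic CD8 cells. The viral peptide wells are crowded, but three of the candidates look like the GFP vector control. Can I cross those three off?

Not yet. CD8 responses to a VSV-encoded self-antigen can keep growing while the antiviral response contracts. At a quarter dose, a real one may be invisible on day 9 and clear weeks later. Repeat with a harvest about 30 days after the last injection, alongside GFP controls matched for total dose, anti-PD-1 and harvest date. Keep whatever exceeds those controls, and retest the rest singly at full dose before dropping them. Evidence for this delay is narrow, so include a day 10 group to learn your own model's timing.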